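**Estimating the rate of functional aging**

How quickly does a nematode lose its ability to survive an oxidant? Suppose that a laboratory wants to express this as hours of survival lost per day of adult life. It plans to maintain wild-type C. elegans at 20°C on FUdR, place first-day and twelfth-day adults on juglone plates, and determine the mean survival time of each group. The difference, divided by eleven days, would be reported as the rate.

A rate of loss has to be measured from the age at which loss begins. Under these conditions, acute juglone resistance increases to a maximum near day 3 and then declines. First-day adults are more vulnerable than twelfth-day adults, so a line joining the two slopes the wrong way.

One untested explanation is that the youngest adults take up more juglone. Another is that their defenses are still strengthening. The following procedure works in either case. Results differ between laboratories, so complete it locally before settling on two ages.

**Prepare an age series.** Start synchronized populations at intervals so that adults of days 1, 3, 5, 8 and 12 are available simultaneously. Keep them at 20°C, and supply 25 µM FUdR from adulthood to prevent internal hatching. Each assay requires at least three biological replicates of 20 animals per age.

**Apply three stresses in parallel.** Score survival hourly on fresh 240 µM juglone, daily on 2 mM paraquat with 25 µM FUdR, and hourly for 8 hours at 37°C.

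**Account for FUdR.** Repeat the juglone and heat assays on days 1 and 2 without it. Juglone resistance rises between these days regardless, but the drug can improve heat survival, and high doses begun in larvae can mask an early decline. Report the conditions separately if their rankings disagree.

**Rank the ages.** Apply repeated measures ANOVA to the hourly counts and a log-rank test to paraquat. Paraquat resistance is also greatest near day 3, although first-day adults are not unusually sensitive to it. For heat at 37°C, day 1 remains a valid starting point.

**Calculate from each assay's peak.** The average rate is (mean survival at the peak − mean survival on day 12) / (12 − peak age). Expect the juglone series to identify day 3, in which case subtract the day 12 mean from the day 3 mean and divide by nine.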